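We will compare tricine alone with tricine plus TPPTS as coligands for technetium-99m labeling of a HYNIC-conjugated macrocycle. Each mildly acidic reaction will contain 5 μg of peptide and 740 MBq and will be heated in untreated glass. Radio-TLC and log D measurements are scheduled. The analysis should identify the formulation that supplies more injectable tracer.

A ranking by TLC alone could favor a formulation that barely leaves its vial. Untreated glass can retain over four fifths of even a hydrophilic tracer, presumably through adsorption to scarce surface sites.

We will count withdrawn liquid and emptied vials in duplicate, defining recovery as decay-corrected withdrawn activity over starting activity. Poor recovery will prompt testing of 5 and 15 μg in untreated and silanized glass, where the larger mass and treated surface may help. We will choose the formulation with the highest product of recovery and radiochemical purity under matched conditions.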